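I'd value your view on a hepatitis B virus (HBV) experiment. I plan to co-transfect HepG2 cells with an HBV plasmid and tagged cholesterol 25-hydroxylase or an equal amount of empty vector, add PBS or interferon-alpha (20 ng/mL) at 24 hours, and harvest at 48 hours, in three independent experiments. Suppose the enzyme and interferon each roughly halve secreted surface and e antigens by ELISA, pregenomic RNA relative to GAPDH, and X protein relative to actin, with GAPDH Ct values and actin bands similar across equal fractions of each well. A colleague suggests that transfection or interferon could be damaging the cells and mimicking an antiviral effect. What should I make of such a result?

Let's draw what damage would do. If we lost half the cells, secreted surface and e antigens would halve without any antiviral action, because the ELISA measures output per well. But equal fractions of those wells would also contain about half the actin, and GAPDH would come up roughly one cycle later. We see neither. Because we loaded equal fractions, we haven't hidden cell loss by equalising protein or RNA. Pregenomic RNA and X protein also fall relative to host markers, which simple cell loss wouldn't produce.

Now let's consider the treatments. The empty-vector wells receive the same transfection and DNA load, so general transfection injury is shared. Interferon is compared with PBS in equally transfected cells, and 24 hours at 20 ng/mL is unlikely to kill many HepG2 cells. Modest growth slowing couldn't explain a twofold fall.

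The strongest version of your colleague's concern is that the enzyme selectively harms the transfected minority, while untransfected neighbours keep actin and GAPDH steady. Excess 25-hydroxycholesterol can be toxic, so we should take that seriously. However, it would have to eliminate or disable about half the HBV-producing cells within two days. Since this oxysterol diffuses between cells, we would expect toxicity that severe to affect the neighbours too. It remains possible, but nothing here points to it.

We should therefore read the result as a real, roughly twofold suppression of HBV gene expression by both the enzyme and interferon in this transfection system, with cell damage an unlikely explanation. A viability stain in tag-positive cells would be useful support, but the reading needn't wait for it. These measurements don't identify the step inhibited or show that the enzyme mediates interferon's effect.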